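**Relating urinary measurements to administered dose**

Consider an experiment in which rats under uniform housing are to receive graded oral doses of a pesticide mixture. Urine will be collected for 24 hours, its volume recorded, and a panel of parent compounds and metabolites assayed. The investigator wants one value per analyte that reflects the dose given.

Begin with concentration. Amount excreted, the product of concentration and volume, seems superior because it allows for dilution, yet in this setting most polar metabolites gain only about 0.01 to 0.06 in R². Parent compounds and some metabolites reportedly fit worse, and creatinine adjustment is said to change little. The evidence comes from repeatedly dosed, freely drinking females and may be strain-specific. Spot samples and human urine need their own comparison.

To identify exceptions, first plot volume against dose, and present both measures if there is a shift. If there is none, subtract dose-group means from the logarithms of concentration and volume, and regress the concentration deviations on the volume deviations. Conversion reduces log-scale scatter when the slope is below −0.5, so try amount first when that is clearly so. An interval spanning −0.5 warrants only a sensitivity analysis. Put volume and amount on a per-kilogram basis when weights differ.

Reserve amount for mass balance, clearance and analytes that demonstrably benefit, and report the others in ng/mL.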